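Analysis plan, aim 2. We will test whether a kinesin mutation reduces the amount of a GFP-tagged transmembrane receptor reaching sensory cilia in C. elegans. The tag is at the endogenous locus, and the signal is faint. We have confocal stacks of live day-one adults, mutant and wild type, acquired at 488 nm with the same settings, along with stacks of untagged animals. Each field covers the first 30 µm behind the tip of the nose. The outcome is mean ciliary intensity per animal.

We will analyze the live stacks as acquired. When autofluorescent gut granules obscure a membrane-anchored reporter, brief fixation in 95°C water can nearly eliminate their signal while generally sparing the tag. Our fields, however, end well in front of the intestine, which begins behind the pharynx, so they contain no gut granules and heating would only risk altering the cilia. We will outline the cilia blind to genotype, subtract adjacent background, use the untagged animals to set the detection floor, and compare genotypes with each worm as one observation.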